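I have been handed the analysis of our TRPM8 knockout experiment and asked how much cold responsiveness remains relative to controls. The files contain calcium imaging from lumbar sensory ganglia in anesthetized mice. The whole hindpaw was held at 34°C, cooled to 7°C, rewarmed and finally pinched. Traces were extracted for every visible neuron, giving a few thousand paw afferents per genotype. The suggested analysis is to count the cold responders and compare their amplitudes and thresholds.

Could a rare, strongly responding class have escaped us? That happens when a few dozen units are picked by touch and only those are cooled, and it calls for a separate ice search from a warm baseline. Here, though, thousands of afferents were cooled from 34°C, and the pinch played no part in selecting them. Even a class of 1% should contribute dozens of cells.

I will therefore run the suggested analysis. I will calculate the responding fraction for each mouse and compare the amplitude and threshold distributions between genotypes.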